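An electrophysiologist would assume that a sound proton-current recording reverses direction near the predicted voltage. From my reading, though, leak shifts that voltage in tiny suppressor cells from tumors, so insisting on it would probably discard many valid recordings.

Rotary motors, watched through attached beads, pose a related problem. Keeping only beads that draw neat circles loses real rotors and can favor slow ones. In both cases, demanding the textbook appearance changes which population gets measured.

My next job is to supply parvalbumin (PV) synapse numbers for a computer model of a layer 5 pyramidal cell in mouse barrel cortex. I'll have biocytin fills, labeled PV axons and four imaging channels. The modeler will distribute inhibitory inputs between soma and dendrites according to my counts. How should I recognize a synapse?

Whatever I insist on seeing, I'll lose the class that doesn't show it. My neat circle would be a gephyrin punctum, and my awkward small cells would be the somatic synapses. A fifth to a third of those show no gephyrin, against roughly a tenth on dendrites, so the model would place too little of its inhibition on the soma.

I'll therefore score synapsin-containing PV boutons apposed to GABA-A receptor α1 on the fill, initially allowing 0.15 µm. I can't assume that α1 catches everything, so I'll measure detection against electron microscopy for soma and dendrites separately. The modeler will get counts with chance appositions subtracted, each divided by its own detection rate.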